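This method is for imaging thin filopodia on the axon terminals of adult Drosophila small lateral ventral clock neurons (s-LNvs). The usual approach of paraformaldehyde fixation, Triton washes and long antibody incubations can leave substantially fewer filopodia visible than in unfixed brains, even when the arbor looks well preserved. A cytoplasmic reporter can miss them even in living tissue.

Processing probably causes the loss, but which step is responsible is unknown. The filopodia may be too delicate to survive it, or detergent may strip their membrane label. Some of those in unfixed brains might also be induced by dissection or by the reporter.

To see s-LNv filopodia, express a membrane reporter such as CD8::GFP, dissect the brain unfixed, mount it in saline and image its native fluorescence immediately. One suitable saline contains, in mM, 103 NaCl, 3 KCl, 5 TES, 8 trehalose, 10 glucose, 26 NaHCO3, 1 NaH2PO4, 4 MgCl2 and 1.5 CaCl2, filtered before use. Match the reporter and the delay after dissection across groups.

Before relying on counts, score the same terminals blind while live, after fixation alone and after detergent and staining, alongside unfixed controls kept in saline for equal times. This shows which stage loses filopodia, and whether fixation without detergent would serve. Counts that rise in saline suggest a dissection artefact.

The loss can occur in CD8::GFP-labelled s-LNv terminals processed with 4% paraformaldehyde and 0.1% Triton X-100. For other neurons, reporters or fixatives, look at a few unfixed brains as a cheap precaution, and run the check before moving a whole experiment to live imaging.

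The membrane reporter has a cost. In fixed s-LNvs, the morning-to-night change in arbor spread is blunted or undetectable in flies expressing CD8::GFP under Pdf-GAL4, probably because of the reporter itself. Measure that remodelling with cytoplasmic Pdf-RFP in separate flies lacking CD8::GFP.

Fixed tissue is right for gross arbor spread and complexity. Fix heads in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature with gentle agitation, then dissect. Avoid fixing heads on ice without agitation or fixing whole flies after ethanol de-waxing, either of which deforms about three quarters of brains. Keep to one mounting medium, as the choice changes measured length and complexity.

By default, use a membrane reporter in fresh, unfixed brains for filopodia, and a cytoplasmic reporter in fixed brains for overall arbor shape.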